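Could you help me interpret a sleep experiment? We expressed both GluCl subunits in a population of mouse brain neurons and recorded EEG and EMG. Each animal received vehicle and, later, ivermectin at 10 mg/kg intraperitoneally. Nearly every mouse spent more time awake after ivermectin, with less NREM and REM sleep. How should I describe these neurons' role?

Draw no conclusion about the neurons, even tentatively, until you repeat this at a validated dose. Ivermectin at 10 mg/kg can increase waking and reduce NREM and REM sleep without any functional channel. Your vehicle comparison combines that action with silencing, so report that the pattern matches the drug's own effect.

Prepare controls with identical surgery but only the β subunit. Record 24 baseline hours and at least 48 hours after each candidate dose, starting at 5 mg/kg. That dose can silence cells without detectably disturbing control sleep, whereas 2.5 mg/kg may do nothing. Evidence for this narrow window is limited, so check that no control sleep state shifts and that confidence intervals exclude effects of the size you seek. Confirm silencing electrophysiologically on day two.

Then give both groups vehicle followed by ivermectin at the same circadian time. Record four days, separating each day's light and dark phases. Subtract the controls' ivermectin-minus-vehicle difference from that of the two-subunit mice, and test the group × treatment interaction.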